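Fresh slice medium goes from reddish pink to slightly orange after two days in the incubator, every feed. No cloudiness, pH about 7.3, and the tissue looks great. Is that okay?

Yes, that's normal. Phenol red shifts from pink toward orange as the medium equilibrates with the incubator's CO2 and the slices release lactate and other acids. A slight, repeatable change with clear medium, a pH of about 7.3 and healthy tissue is just what you'd expect, so keep feeding every two to three days.

Fresh medium often looks pinker because it loses CO2 in the bottle. The same thing happens within minutes on the bench, so judge color or measure pH straight out of the incubator. Warming each feed in the incubator for 30 to 60 minutes with the cap loosened spares the slices that alkaline swing.

I'd only change something if you saw one of these:

1. The medium turns yellow overnight or becomes cloudy, especially in a single well. Check under the microscope for contamination and discard affected cultures.
2. It turns yellow between feeds but stays clear. Use fewer slices per insert or feed more often, rather than adding volume, which can submerge interface cultures.
3. Every plate becomes unusually yellow or purple at once. Check the incubator's CO2 and the medium batch.

A photo of today's plate against white paper makes a handy reference for anyone covering your feeds.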